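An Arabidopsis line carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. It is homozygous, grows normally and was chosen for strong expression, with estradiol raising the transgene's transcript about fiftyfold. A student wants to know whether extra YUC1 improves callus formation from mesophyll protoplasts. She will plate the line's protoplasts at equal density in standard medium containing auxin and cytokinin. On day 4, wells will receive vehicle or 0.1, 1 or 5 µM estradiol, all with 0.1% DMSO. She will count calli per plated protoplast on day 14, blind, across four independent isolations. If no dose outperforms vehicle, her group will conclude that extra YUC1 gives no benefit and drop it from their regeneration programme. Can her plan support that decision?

For a flat result to mean no benefit, I need a fair count and a comparison between cells with extra YUC1 and cells without it. Equal density, matched DMSO, blinding and four isolations cover the count. Auxin in the medium might make YUC1 redundant, but that would be a relevant answer for a programme using this medium.

Do the vehicle wells really lack extra YUC1? I have only the word "inducible" for that. Fiftyfold is a ratio to the uninduced line and says nothing about how that baseline compares with wild type. XVE constructs can leak, and choosing a strong expresser may favour an insertion with appreciable basal expression.

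Normal growth argues against a large auxin excess in the plant. It doesn't exclude a small supply that matters to an isolated cell re-entering division, or greater leakage after protoplasting. If that supply already gives the full benefit, estradiol would add nothing or push auxin to inhibitory levels. No dose would beat vehicle, even though YUC1 was helping. Every well carries the transgene, so she couldn't see this. She needs the parental wild type, which would also reveal effects of estradiol itself.

I also have to trust that day 4 is early enough. Protoplasts begin reprogramming during the first days, and later induction may not rescue cells that have already failed. Nothing stated excludes that, and the group would be dropping YUC1 altogether.

So her plan can't yet support that decision. I would run it with parental wild-type protoplasts given the same treatments in every isolation, and with induction at plating as well as on day 4. Dropping YUC1 is justified if the line, induced or uninduced, does no better than matched wild type.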